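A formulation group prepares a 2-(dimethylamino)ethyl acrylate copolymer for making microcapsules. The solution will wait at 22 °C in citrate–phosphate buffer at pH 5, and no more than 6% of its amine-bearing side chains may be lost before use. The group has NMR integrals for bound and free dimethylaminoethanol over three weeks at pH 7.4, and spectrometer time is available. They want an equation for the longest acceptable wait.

Measure the early rate in the pH 5 formulation itself. Deriving it from hydroxide concentration would make it tens of times too small, because these esters respond only weakly to bulk pH. Record spectra immediately, several times during day one, and daily for at least a week, monitoring pH throughout.

Each cleavage frees one dimethylaminoethanol, so integrals for equivalent protons give x = free/(free + bound). Intact esters disappear according to d(1 − x)/dt = −k(1 − x). Hence y = −ln(1 − x) grows with slope k.

That slope declines, probably because accumulating carboxylates repel hydroxide. Approximate it by k1 until a fitted time t1, usually near one day, and by k2 thereafter. Integration from the starting value y0 gives y = y0 + k1·t in the first phase and y = y0 + k1·t1 + k2·(t − t1) in the second.

The available increase is B = −ln(0.94) − y0, or 0.062 − y0. Solving gives t = B/k1 when B ≤ k1·t1, and t = t1 + (B − k1·t1)/k2 otherwise. A single long-term slope would conceal how much is spent early. Insert upper confidence bounds for the rates, then test an independent batch at the calculated time.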